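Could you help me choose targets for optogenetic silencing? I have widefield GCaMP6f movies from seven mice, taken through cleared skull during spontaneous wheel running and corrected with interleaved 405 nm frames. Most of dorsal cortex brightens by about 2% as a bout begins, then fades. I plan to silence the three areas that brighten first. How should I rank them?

Your light crosses intact skull, where running onset can make even calcium-insensitive GFP brighten quickly and then fade, probably through changing blood absorption. The 405 nm correction may leave this in, so your ranking could reflect vessels.

First image GFP-only mice with matched surgery, expression pattern, optics and running speeds. Process them identically, subtract their onset-aligned traces by region, and bootstrap mice, then onsets. Rank only areas that clearly exceed this control. If possible, switch both groups to glass windows, which largely remove the fast artifact but leave the slow decline.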